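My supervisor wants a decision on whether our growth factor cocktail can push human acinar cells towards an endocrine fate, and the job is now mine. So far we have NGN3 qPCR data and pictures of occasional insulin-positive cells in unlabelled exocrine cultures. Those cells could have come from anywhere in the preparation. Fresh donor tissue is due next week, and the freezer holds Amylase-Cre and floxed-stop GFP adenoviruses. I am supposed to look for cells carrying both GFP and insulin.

Most people would put cells and viruses in the incubator overnight and start treatment next morning. But warm acinar cells quickly silence amylase, so many would receive the Cre vector too late to use it. If conversion is rare, sparse labelling could make me reject a useful cocktail.

The key is to give the viruses a whole night at 4°C. Cold keeps the cells differentiated while allowing transduction, and the promoter can still drive Cre when they warm up. A brief chill will not reliably help.

On isolation day, I will rinse the clusters twice with PBS, allowing five minutes for settling, without dissociating them. They then go into chilled, serum-free Advanced RPMI with antibiotics. For each virus I will add a volume equal to 100 × cell number ÷ infectious titre, and refrigerate overnight. In the morning I will wash out unbound virus, add about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled cells, and plate at 37°C. The medium gets changed on alternate days, and I will assess GFP after about five warm days.

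Even then, I expect a little under a third of cells to be marked, so an insulin-positive cell without GFP could still be acinar in origin. My readout will be the insulin-positive fraction of green cells, with cocktail versus vehicle.

Both arms need identical cold exposure. Several refrigerated days can raise NGN3 transcripts severalfold and damage contaminating islets, so our old cultures cannot serve as controls.

This approach has not been widely validated, so I will transduce a portion of the same tissue warm overnight and compare green cells per nucleus. Constitutive GFP virus will test delivery. Before believing any double-positive cell, I also want a clean reporter-only well and early staining showing that the label is acinar, since amylase still disappears after rewarming.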